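Extra calcium strengthens the binding signal between a human lectin, a sugar-binding protein, and a chemically oxidized yeast polysaccharide, while leaving the untreated polymer's signal unchanged. The standard buffer therefore exaggerates the difference between the two polymers, possibly through an effect on charge or shape.

In eggplant breeding, some lines grow only shapeless tissue when their anthers are placed on the usual medium, but produce embryos on a dilute one with a different hormone. Nobody knows which ingredient matters. The two cases share a pattern: changing a condition helps candidates unequally, so one condition cannot reveal their potential.

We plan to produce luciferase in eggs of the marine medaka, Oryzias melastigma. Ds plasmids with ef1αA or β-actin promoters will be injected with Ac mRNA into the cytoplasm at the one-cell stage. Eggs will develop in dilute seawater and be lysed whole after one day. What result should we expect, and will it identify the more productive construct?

The promoters stand where the polymers and plant lines stood, with the injection site as their buffer or medium. The comparison may underrate a promoter that works best elsewhere in the egg, all of which is being harvested.

In Japanese medaka, these plasmids tie in the cytoplasm. Yolk injection raises ef1αA activity about 3.5-fold and slightly lowers that of β-actin, opening a fivefold gap. Strong expression in the yolk syncytial layer is a possible explanation. For the marine species, a similarly misleading tie is only a suspicion.

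Settle it by injecting each plasmid at both sites, starting with 2–4 nL of 10 ng/µL plasmid and 100 ng/µL Ac mRNA. Allow a quarter more eggs for the yolk groups. Compare lysate activity per unit protein, and record survival. If the pattern carries over, ef1αA in yolk should lead clearly even after the extra deaths, and that is the combination to adopt.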